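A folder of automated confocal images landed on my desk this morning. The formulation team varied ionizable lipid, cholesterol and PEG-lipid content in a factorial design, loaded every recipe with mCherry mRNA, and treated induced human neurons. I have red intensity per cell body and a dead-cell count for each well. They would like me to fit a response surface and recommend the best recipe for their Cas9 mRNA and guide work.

I can fit the surface, but its peak will be the best recipe for mCherry. Like GFP, that is one short message. Editing asks the particle to supply a long message plus a guide, and the optimum could sit where the images are several times fainter. Better segmentation won't reveal that. Reporter rankings can invert, though I have little basis for guessing whether these will.

So the response I need is indel fraction. I'll use the images to flag toxic or nondelivering recipes, then pick compositions from across the design, deliberately including faint ones. I'll ask for small preparations containing Cas9 mRNA and a common modified guide at 1:1 by weight. Each goes on at least three wells at 125 ng total RNA per 20,000 neurons in 100 µL, and also at a lower dose.

Sequencing waits two weeks so that slow edits are counted. I'll compare mean editing as ratios within each dose, with viability alongside, and recommend scaling up only after the leader repeats in an independent preparation and differentiation.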